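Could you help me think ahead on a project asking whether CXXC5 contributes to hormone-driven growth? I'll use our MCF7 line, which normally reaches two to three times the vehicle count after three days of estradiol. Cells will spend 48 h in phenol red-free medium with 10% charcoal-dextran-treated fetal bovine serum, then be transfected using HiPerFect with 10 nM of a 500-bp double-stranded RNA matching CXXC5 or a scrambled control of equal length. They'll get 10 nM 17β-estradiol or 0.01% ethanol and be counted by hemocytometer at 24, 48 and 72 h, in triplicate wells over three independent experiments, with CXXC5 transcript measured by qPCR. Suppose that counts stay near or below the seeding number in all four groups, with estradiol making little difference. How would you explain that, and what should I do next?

I first ask what a cell count reflects, which is division minus death and detachment. If CXXC5 were needed for hormone-driven growth, the scrambled control should still rise two- to threefold over vehicle with estradiol. It doesn't, so something shared by all four groups is hiding the response.

Could that be ordinary transfection stress or poor hormone conditions? HiPerFect with 10 nM of a conventional siRNA can slow growth somewhat, but it would rarely abolish a response this large. Stripped serum slows the vehicle group, yet your line normally responds to estradiol, and 0.01% ethanol is negligible.

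What stands out to me is the length of the RNA. Long duplexes work for RNA interference in worms and fly cells, but mammalian cells such as MCF7 treat a 500-bp duplex as a sign of viral infection. It activates PKR, OAS/RNase L and interferon-inducing sensors, shutting down translation, degrading RNA and causing arrest or apoptosis. At 10 nM you are also delivering roughly 3 µg/mL, about 24 times the mass of a standard siRNA dose and ample for that response. The scrambled duplex does the same because recognition is largely independent of sequence. I would expect these flat counts even if CXXC5 had no role at all, and a fall in its transcript could reflect general RNA degradation.

My explanation is therefore a nonspecific antiviral response to long double-stranded RNA, which leaves the CXXC5 question unanswered. I would switch to two or three independent 21-nucleotide siRNAs at about 10 nM, with a matching non-targeting siRNA, reagent-only wells and untransfected wells. Measuring IFIT1 or ISG15 in your existing RNA against untransfected cells would test the diagnosis. Once the control siRNA preserves the usual estradiol response and knockdown is confirmed, a smaller estradiol-to-vehicle ratio with the CXXC5 siRNAs would support your hypothesis.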